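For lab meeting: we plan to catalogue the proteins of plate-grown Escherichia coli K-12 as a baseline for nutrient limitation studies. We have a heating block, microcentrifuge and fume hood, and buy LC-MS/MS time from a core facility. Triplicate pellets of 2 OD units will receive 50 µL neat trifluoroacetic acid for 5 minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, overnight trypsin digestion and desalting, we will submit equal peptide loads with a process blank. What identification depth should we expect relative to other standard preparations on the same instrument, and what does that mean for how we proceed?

On a given instrument at equal peptide load, depth depends mainly on how completely proteins are extracted and how cleanly they are digested. Neat trifluoroacetic acid dissolves E. coli cells, including their membrane proteins, without detergent or mechanical disruption. Two OD units should supply a few hundred micrograms of protein, far more than an injection needs.

The most plausible route to a shallow catalogue is residual acid inhibiting trypsin. However, 50 µL of the acid is about 0.65 mmol, against 0.90 mmol of Tris. Neutralisation leaves 0.25 mmol of free base and 0.65 mmol of protonated Tris, which, with a pKa of 8.1, gives a pH near 7.7 at room temperature. That suits both alkylation and digestion. The resulting 1.3 M salt would hinder trypsin and electrospray, but the planned dilution and desalting address each in turn.

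Acid damage could also cost identifications by cleaving or modifying proteins. Extensive hydrolysis needs water and much longer or hotter treatment than five minutes at 55 °C in nearly anhydrous acid, so any cleavage at sensitive aspartyl bonds should be minor. Some acid-labile modifications may be lost, which matters little for a protein catalogue. Proteins may form a fine precipitate on neutralisation, but trypsin can digest that suspension, and the workflow has no step that discards it beforehand.

Proteins not expressed on the plates, and very small or hydrophobic ones with few usable tryptic peptides, will be missed by other standard preparations too. The triplicates will show reproducibility, and the blank will reveal process contamination.

Depth should therefore be comparable to that of good detergent or urea preparations, plausibly 1,500 to 2,500 proteins, although that figure is a rough estimate that depends on the core's instrument and acquisition method. The risk of losing appreciable depth through this preparation is low, and the work should proceed as planned, with the acid handled in the fume hood.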